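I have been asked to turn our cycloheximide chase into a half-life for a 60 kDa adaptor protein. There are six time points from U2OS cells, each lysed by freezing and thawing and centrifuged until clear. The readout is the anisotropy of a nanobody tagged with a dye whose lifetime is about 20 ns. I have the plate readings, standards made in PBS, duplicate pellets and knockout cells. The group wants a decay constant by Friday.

My fit depends on a true zero, and clear supernatant still holds DNA and RNA. These can slow the free probe, which I would mistake for lingering adaptor and a longer half-life. Subtraction would not recover the lost range. I will therefore lyse the duplicates EDTA-free with 5 mM MgCl2, add Benzonase for 90 minutes at 37 °C, spin and reread against standards in equally digested knockout lysate. A no-enzyme aliquot will show whether digestion helped. If a blot shows adaptor loss during incubation, I will digest colder before fitting.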